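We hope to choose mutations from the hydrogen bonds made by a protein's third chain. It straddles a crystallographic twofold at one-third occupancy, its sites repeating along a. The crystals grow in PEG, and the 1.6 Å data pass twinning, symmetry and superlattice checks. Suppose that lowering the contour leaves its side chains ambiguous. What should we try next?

The usual thought is that you need better diffraction, but 1.6 Å is ample for side chains. Your target, however, shares its space with an alternative version of itself. Averaged alternatives stay mixed however faint a signal you display. Here the twofold mate can lend density to a false hydrogen bond, and you would mutate the wrong residue.

Rebuild in an artificial cell with a tripled, where the two orientations and a vacancy occupy separate sites, checking that the symmetry still fits. Include this chain once and each ordered chain three times, all fully occupied. Reindex as (3h, k, l), keep your free-R assignments, and extend flags to all unmeasured reflections, so that REFMAC5 supplies their map terms and pulls the densities apart.

Regenerate the ordered duplicates from one corrected copy every round. Because two-thirds of the terms are calculated, judge each bond by its chemistry too. Before choosing mutations or depositing, return to the true cell, restore occupancy 0.33, refine, and inspect the difference map.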